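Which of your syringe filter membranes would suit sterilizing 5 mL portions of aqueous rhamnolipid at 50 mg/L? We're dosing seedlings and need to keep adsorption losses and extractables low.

I'd choose a sterile 0.2 or 0.22 µm polyethersulfone (PES) filter, 13 mm in diameter, with a polypropylene housing. PES is low in binding and extractables, and the small size limits both adsorption and hold-up. Look for a tissue culture grade specified as free of wetting agents, since these could affect your seedlings.

Hydrophilic PVDF is a good second choice, and regenerated cellulose is worth trying if recovery is poor. Avoid nylon and glass fiber prefilters, which can bind surfactants, and hydrophobic PTFE, which won't wet with your solution.

Each portion contains only 250 µg of rhamnolipid, so I'd filter it this way:

1. Make sure it is fully dissolved at about pH 6.5 to 7, if your experiment allows. Rhamnolipid becomes less soluble and adsorbs more readily in acidic solution.
2. Rinse the filter with 5 mL of sterile water to remove extractables, using a rubber-free syringe.
3. Discard the first 1 mL of solution, which displaces the rinse water and occupies binding sites. Start with about 6.5 mL to collect 5 mL.
4. Filter slowly into sterile, detergent-free glass.
5. Treat the control solution identically, using a fresh filter from the same lot.

If several portions are the same solution, filter the whole batch through one 25 mm unit, discard the first 2 to 3 mL and divide it aseptically. You then incur the adsorption loss only once, and all the seedlings get the same dose.

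Before the main experiment, compare filtered and unfiltered solution in triplicate, ideally by LC-MS, aiming for at least 90% recovery. An orcinol assay can work for a solution in plain water, but surface tension is a poor check because 50 mg/L may be near the critical micelle concentration. If recovery stays low, filter a 1 g/L stock and dilute it 20-fold with sterile water or medium, which makes the loss proportionally much smaller.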